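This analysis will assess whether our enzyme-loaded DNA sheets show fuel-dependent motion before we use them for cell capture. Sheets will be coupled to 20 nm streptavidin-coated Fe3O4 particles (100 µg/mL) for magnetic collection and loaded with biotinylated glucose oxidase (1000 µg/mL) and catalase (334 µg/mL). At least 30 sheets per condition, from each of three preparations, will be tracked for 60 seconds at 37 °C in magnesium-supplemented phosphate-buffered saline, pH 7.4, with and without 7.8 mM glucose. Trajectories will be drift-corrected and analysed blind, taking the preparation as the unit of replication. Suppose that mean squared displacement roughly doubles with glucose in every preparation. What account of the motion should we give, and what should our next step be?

I start with the glucose, which the oxidase converts to gluconolactone and peroxide, consuming oxygen. Catalase returns only half of that oxygen, so the cascade is a net oxygen sink and I would not expect bubble propulsion. The lactone becomes gluconic acid, but phosphate should buffer it over a short recording. Local solute gradients around unevenly loaded sheets remain a plausible source of motion.

Could the peroxide go to the iron oxide instead? Fe3O4 does have catalase-like activity at neutral pH, but per unit mass it is orders of magnitude weaker than catalase, and these particles are protein-coated and supplied at less than a third of the catalase mass. Nearly all the catalase would have to be lost or inactive for them to compete. Even then, the peroxide would come from glucose, so the motion would still be fuel-dependent.

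Next I follow the movement into the final number. Glucose at 7.8 mM changes viscosity by well under one percent, in the direction of slower motion, and reaction heating is negligible. Reaction-driven convection could move neighbouring sheets together, but drift correction should remove most of that. None of these is a likely source of a reproducible doubling.

I would report glucose-dependent enhanced motion, consistent with the enzyme cascade. If displacement squared grows linearly with lag time, that means roughly twice the effective diffusion coefficient, without establishing directed swimming. I would then proceed to cell capture, comparing active sheets with and without glucose, and including oxidase-free sheets and a scrambled aptamer, to see whether the extra motion improves specific recovery.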